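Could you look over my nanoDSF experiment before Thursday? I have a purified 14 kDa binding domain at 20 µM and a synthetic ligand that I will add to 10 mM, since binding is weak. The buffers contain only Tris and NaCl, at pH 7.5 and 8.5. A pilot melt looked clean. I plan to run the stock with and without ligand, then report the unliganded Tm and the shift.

Add a chelated set of samples, because both numbers could include stabilization by stray metal. Ordinary proteins can carry zinc through purification, and a 0.1 mol% impurity in your ligand would supply 10 µM metal, or half an equivalent.

1. Reserve untreated portions of everything.
2. Wash Chelex resin and equilibrate it in each buffer until the pH is steady.
3. Gently mix protein, buffer and ligand separately with about 50 mg of resin per mL for an hour. Skipping the ligand could put metal straight back.
4. Transfer off the resin into metal-free plastic, then remeasure pH and protein concentration.
5. At both pH values, melt treated and untreated sets, with and without ligand, in triplicate. Match concentrations and ramp rates.

Your baseline is Tm(treated, alone), and your shift is Tm(treated, with ligand) − Tm(treated, alone). Describe the treatment when reporting them.

If treatment lowers Tm beyond replicate scatter, check that 1 mM EDTA agrees and that retreatment changes nothing. Then add back one equivalent of the suspected metal. Recovery argues against protein damage.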